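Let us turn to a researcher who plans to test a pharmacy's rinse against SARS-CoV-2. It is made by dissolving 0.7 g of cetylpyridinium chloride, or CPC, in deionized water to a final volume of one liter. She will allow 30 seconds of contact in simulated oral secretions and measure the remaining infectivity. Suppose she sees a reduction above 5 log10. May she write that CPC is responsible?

She may. Think about when we would have to stop her. Commercial rinses are usually mixtures, and their results belong to the whole mixture. Some ingredients add activity, and some take it away. Benzoate makes CPC less effective against this virus in the test tube, and a rinse preserved with it may reach only three logs or so. To learn about CPC from such a product, you would make up the active alone and then return the other ingredients singly.

Now look at her recipe. Seven tenths of a gram per liter is 0.07%, and everything else is water. Her rinse already is the active alone. There is nothing to remove and nothing to put back.

So she does the everyday experiment. She runs a water control with the same secretions, verifies that her neutralizer works and her cells stay healthy, and subtracts the treated log titer from the control's. Then she writes that 0.07% CPC reduces infectivity by more than five logs under those conditions.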